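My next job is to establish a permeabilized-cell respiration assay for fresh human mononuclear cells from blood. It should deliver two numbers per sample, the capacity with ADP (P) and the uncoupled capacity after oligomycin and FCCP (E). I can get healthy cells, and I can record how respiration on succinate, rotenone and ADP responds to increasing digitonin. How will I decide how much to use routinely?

My instinct is to take the maximum, but these cells respond in two phases, up and then down, and the maximum seems to be too much digitonin. The evidence is limited, and I can check it directly by measuring both capacities. An overdose shows as E under P, and an underdose as the reverse.

So I need one promptly isolated sample, at 5 million cells/mL, shared between a plausible dose and a smaller one. Each half gets about 15 minutes in digitonin, pyruvate and malate. Next come ADP, glutamate and succinate for P, then oligomycin and gradual FCCP for E.

What would change my mind about a dose? A ratio below 0.8 either way deserves a retest. Better E, or better rates overall, with less detergent sends me lower. A clearly lagging P sends me higher. If E stays far behind everywhere, oligomycin or FCCP could be at fault, so I'll try capping oligomycin at 50 nM and look for uncoupler overshoot.

Matching but depressed rates won't do. I'll use the amount that keeps both high and nearest each other.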